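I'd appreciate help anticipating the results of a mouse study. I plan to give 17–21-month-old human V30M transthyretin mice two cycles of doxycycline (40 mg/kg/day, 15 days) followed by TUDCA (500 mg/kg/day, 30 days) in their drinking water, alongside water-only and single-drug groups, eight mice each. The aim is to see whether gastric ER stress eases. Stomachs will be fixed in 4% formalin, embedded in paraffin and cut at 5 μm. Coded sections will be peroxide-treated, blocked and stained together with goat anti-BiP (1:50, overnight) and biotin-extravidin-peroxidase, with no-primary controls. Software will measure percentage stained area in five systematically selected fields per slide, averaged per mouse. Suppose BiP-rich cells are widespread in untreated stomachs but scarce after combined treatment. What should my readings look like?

Consider a gastric cell beside transthyretin deposits. It keeps BiP high while stressed, and lets it fall over days as the stress eases. Your final 30 days of TUDCA allow ample time for that. Because BiP protein is long-lived, neither gaps between drinks nor the minutes from dissection to formalin should change what gets fixed.

Stained area is an imperfect measure of protein, since a cell counts only once it crosses the threshold, and five fields sample little tissue. That could obscure a modest change in intensity. However, going from widespread to scarce BiP-rich cells is just what area captures, and systematic fields in comparable layers, stained together, are very unlikely to erase it.

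Gastric cells also carry endogenous biotin, which extravidin can bind despite peroxide treatment. It would have to stain much of the section to mask this contrast, and your no-primary controls would show that plainly.

You should therefore see a high percentage of stained area in untreated mice and a markedly lower one after combined treatment, with some basal staining in secretory cells and nearly blank controls. Single-drug groups may fall between, though your premise doesn't fix their position. Report this as reduced BiP-positive area, consistent with eased ER stress, without converting it into a fold change in protein.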